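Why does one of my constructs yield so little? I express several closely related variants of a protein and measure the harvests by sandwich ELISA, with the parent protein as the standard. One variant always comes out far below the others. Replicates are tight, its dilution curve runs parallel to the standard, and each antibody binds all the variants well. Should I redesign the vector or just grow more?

Hold off on both until you have calibrated that variant against itself. The harvest may be fine.

Testing antibodies individually tells you little about how the detector binds protein already held by the capture antibody. Capture can change the shape of distant domains, and glycosylation may affect access. A variant can consequently be misread by as much as fourfold or so. Because a constant factor affects every well alike, you still get tight replicates, linear dilutions and parallel curves. Evidence for the mechanism is limited, and neither size nor direction is predictable, so measure it for your proteins.

1. Purify a small amount of each variant from the same host and process as your harvests. Establish concentrations independently, for example by A280 with each protein's extinction coefficient. Everything else depends on these values.
2. Put dilution series of all variants on one plate, in your sample matrix. Fit four-parameter logistic curves and check that they are parallel.
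3. At each usable dilution, calculate r = apparent concentration on the parent curve / known concentration. As a cross-check, reading the parent on the variant's curve should reverse any error.
4. Read each harvest against its matching variant. You can rescue old results as reading / r, but only if r holds steady across dilutions. Keep the parent as a common standard only where r is within your tolerance of one.
5. Add known amounts to matrix at about five levels and check recovery over several days. A common acceptance range is 80–120%.

If you cannot purify standards, compare the harvests without antibodies, for instance by densitometry of a stained gel.

If the variant is still scarce after these checks, you have a real yield problem, and it makes sense to work on the vector or increase the volume.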